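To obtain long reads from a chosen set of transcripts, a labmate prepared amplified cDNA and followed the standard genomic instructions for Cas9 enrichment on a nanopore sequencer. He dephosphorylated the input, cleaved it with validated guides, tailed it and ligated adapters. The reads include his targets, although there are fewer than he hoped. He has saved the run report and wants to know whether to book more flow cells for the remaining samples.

He should first open the report's pore-state plot. With cDNA prepared this way, more than half the available pores are likely to show adapter. Short molecules supply many 3′ hydroxyls, which phosphatase cannot remove, and these seem to pick up adapters that occupy pores unproductively.

The remedy is to terminate those ends before dephosphorylation. For 2 µg of cDNA, he needs 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Two hours at 37 °C, 20 minutes at 75 °C and a bead purification complete the block. Cas9 will later create fresh, ligatable ends in the targets.

Between cleavage and tailing, he should also destroy the bound Cas9, which hides one new end. Thermolabile protease, typically used at 56 °C for 10 minutes and inactivated at 70 °C for 15, should improve yield around fourfold.

Little is known beyond abundant human repeats and R9.4.1 chemistry. Before booking anything, he should run one revised library and verify that adapter occupancy stays near zero for the opening 30 minutes.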